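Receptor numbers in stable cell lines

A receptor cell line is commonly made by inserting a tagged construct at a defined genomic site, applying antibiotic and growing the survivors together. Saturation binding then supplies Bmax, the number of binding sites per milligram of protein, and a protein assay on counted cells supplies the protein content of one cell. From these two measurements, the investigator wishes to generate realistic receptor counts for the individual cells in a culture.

Measure how expression is distributed before choosing a curve to describe it. Selection establishes only resistance, and a common integration site does not make a pool behave like a clone. Some receptors express uniformly, whereas others range from undetectable to very abundant. The evidence is qualitative and gives no cause, frequency or typical spread. Wrongly assuming uniformity overcounts the cells able to respond and understates their receptor numbers.

1. Stain the compartment the radioligand reaches. Label an extracellular tag on chilled live cells for surface receptor, or permeabilise for total receptor. Cells with dim surfaces may hold substantial receptor inside.

2. Record intensities by flow cytometry or imaging, with parental cells defining the detection threshold. Identify imaged cells by their nuclei so that negatives are counted.

3. Obtain the mean from M = 0.602 × Bmax × P, with Bmax in fmol/mg and P in picograms of protein per cell.

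4. Subtract background, scale the intensities to average M and resample them. Alternatively, set a fraction f near zero and give the remainder a mean m = M/(1 − f). For lognormal expressers with coefficient of variation (CV) c, use σ² = ln(1 + c²) and μ = ln(m) − σ²/2. The overall CV is √[(c² + f)/(1 − f)]. One tight positive peak justifies a single narrow distribution.

5. If staining is unavailable, fix M and stress-test f = 0, 0.25 and 0.5 with c from 0.35 to 1.5. Also give negatives a small nonzero count, since undetectable receptor may signal. Measurement becomes necessary if the conclusions change.

6. Verify the simulated mean, negative fraction and upper tail. Where possible, co-stain a signalling readout and compare positive and negative cells within each well.

When uniform cells are required, sorting the brightest tenth can help, but both Bmax and the distribution must then be remeasured. Raising expression with a signal peptide need not even it out.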